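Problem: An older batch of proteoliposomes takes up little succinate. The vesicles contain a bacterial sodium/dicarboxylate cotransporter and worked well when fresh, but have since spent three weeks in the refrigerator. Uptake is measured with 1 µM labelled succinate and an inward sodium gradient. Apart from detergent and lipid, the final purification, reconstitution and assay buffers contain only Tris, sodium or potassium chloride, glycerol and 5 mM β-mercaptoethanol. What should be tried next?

Uptake counts arise when active transporters use the sodium gradient to concentrate label inside sealed vesicles. They fall if the protein deteriorates, the membrane leaks or something blocks transport. The buffer deserves suspicion when it contains millimolar amounts of a compound with several carboxylates, such as TCEP. Here the reductant is β-mercaptoethanol, which has none, and the other buffer ingredients have none either. Ageing of the preparation is the sensible reading, and the recipe can stay.

Reconstitute fresh protein and assay it beside the old batch, using the same solutions and label stock. Include protein-free liposomes, take early time points, and compare initial rates per amount of incorporated protein.

If only the fresh vesicles work, discard the old ones. In future, freeze single-use aliquots at −80°C, extrude them after thawing, and confirm that they retain activity. If both batches fail, check the labelled succinate, the buffer pH, the internal and external sodium concentrations, and whether the filters are retaining the vesicles.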